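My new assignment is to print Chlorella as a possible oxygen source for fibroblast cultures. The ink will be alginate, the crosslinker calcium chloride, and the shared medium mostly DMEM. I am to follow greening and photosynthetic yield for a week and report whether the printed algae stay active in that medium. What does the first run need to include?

The obvious route is straight from the calcium bath into the shared medium, but then I couldn't tell a bad medium from a bad transfer. One Scenedesmus strain in strontium-crosslinked alginate-methylcellulose looks fine on going directly into an RPMI blend, yet fails to grow and loses detectable photosynthesis within four days. Five minutes in its own TRIS-phosphate medium first prevents that, while a brief rinse keeps only around a fifth of normal yield. Neither the failure nor the rescue is established for my Chlorella setup, so I need to check.

I'll divide one crosslinked, algae-only batch into three sets of at least three constructs. One goes directly into the shared medium, one gets an immediate five minutes in algal medium first, and one stays in algal medium. I'll compare greening and yield on days four and seven, which can reveal a transfer problem without explaining it.

If the algal-medium control fails, I'll fix the culture and repeat. If only that control grows, I'll test the shared medium. If both transferred sets grow equally well, I'll transfer directly. If the soaked set does better, I'll adopt the soak.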